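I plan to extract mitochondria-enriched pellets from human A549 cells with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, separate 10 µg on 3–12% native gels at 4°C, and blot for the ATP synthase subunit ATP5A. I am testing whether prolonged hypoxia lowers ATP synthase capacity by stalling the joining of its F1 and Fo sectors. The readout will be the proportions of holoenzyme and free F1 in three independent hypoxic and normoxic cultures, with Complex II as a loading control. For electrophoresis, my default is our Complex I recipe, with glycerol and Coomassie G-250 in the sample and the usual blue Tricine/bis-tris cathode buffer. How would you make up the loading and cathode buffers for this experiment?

If hypoxia stalls the joining of F1 to Fo, I expect more free F1 and less holoenzyme on the ATP5A blot. But I could see the same pattern if hypoxic cells assemble an enzyme that is more fragile, perhaps through altered lipids or accessory subunits, and it sheds F1 after lysis.

Could the procedure break it? Excess dodecyl maltoside could, although the titrated, matched ratio and cold running limit that risk. The titration doesn't cover what happens when Coomassie is added, however. G-250 is anionic, binds hydrophobic surfaces and, together with neutral detergent, can form mixed micelles that strip labile complexes apart. A recipe that preserves Complex I needn't preserve a weakened ATP synthase.

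Would the controls expose this? Identical handling won't, because the same dye could break more enzyme in the hypoxic extract. Three cultures would reproduce that breakage, and Complex II would look normal throughout. With the blue recipe, I couldn't distinguish F1 that never joined from F1 released by the dye.

So can I do without it? ATP synthase and F1 are negatively charged at the running pH and should migrate unaided. I expect broader bands and less reliable apparent masses, but I only need to separate species of roughly 600 and 370 kDa. Deoxycholate would sharpen the bands, but would bring back anionic micelles.

As one check, I'd run aliquots of the same extracts on a separate blue gel. Excess F1 seen only with dye would indicate fragility, whereas an excess persisting without it would support, though not prove, stalled assembly.

For the measurement itself, I'd use clear native conditions. I'd load the extract in its solubilisation buffer with 5–10% glycerol and about 0.01% Ponceau S to mark the front, and use a cathode buffer of 50 mM Tricine and 15 mM bis-tris, pH 7.0, with no Coomassie in either.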